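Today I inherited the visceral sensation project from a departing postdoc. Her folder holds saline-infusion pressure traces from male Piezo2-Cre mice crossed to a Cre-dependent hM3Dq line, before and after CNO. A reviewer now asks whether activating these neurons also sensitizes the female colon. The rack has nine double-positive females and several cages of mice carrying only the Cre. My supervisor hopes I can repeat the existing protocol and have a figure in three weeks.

Three weeks will not work, because the nine double-positive females are the wrong animals. The dose their brothers tolerate could kill them. I might be tempted to titrate down or inject intrathecally, but both can still leave females struggling to breathe, and neither has yielded a workable dose.

The Cre-only cages are my way forward, since I can confine expression to neurons supplying the colon. Each mouse will get retrograde hSyn-DIO-hM3Dq-mCherry AAV, about 5 µL diluted into 20 µL of saline, at four muscle-wall sites spanning 1 cm, roughly 3 cm above the anus. Expression takes two months. Then come baseline traces, 2 mg/kg intraperitoneal CNO with close observation, and repeat traces within one to two hours. I want red cells in the T13–L2 and L6 ganglia and none in L4.

I also need newly injected males to prove that the preparation works, and I will test sex by treatment. Unchanged females with good labeling could be the true answer, although evidence for that is sparse and I could miss a modest effect.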